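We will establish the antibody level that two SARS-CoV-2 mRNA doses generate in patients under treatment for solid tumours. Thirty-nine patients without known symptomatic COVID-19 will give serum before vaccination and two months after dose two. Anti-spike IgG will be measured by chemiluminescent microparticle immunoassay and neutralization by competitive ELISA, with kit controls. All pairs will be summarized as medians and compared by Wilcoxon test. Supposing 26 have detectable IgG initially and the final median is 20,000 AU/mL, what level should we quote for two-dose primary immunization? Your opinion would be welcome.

Let's start with what reaches the detector. Clotting and spinning leave IgG in the serum, tube walls adsorb a negligible share, and brief cold storage does little harm. The microparticles capture antibody to spike, and the labelled conjugate reports human IgG whatever induced it. The competitive ELISA likewise measures receptor blocking from any source. Neither separates vaccination from infection.

That matters because 26 of our 39 patients have antibody before dose one. Could particle or conjugate background, or cross-reacting cold coronavirus antibodies, explain this? They might account for an occasional weak positive, but hardly two thirds. Unrecognized infection is much likelier, and a symptom history would not exclude it. For these patients we are boosting existing memory, which commonly gives severalfold higher levels. They are numerous enough to dominate our median, and pairing the samples does not remove that effect.

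So we should not quote 20,000 AU/mL for primary immunization. It describes a mostly previously infected cohort. We should report the median and spread of the 13 baseline-negative patients separately, ideally excluding any with anti-nucleocapsid antibody at either visit. Their level will probably be substantially lower, but we cannot calculate it from the pooled median.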